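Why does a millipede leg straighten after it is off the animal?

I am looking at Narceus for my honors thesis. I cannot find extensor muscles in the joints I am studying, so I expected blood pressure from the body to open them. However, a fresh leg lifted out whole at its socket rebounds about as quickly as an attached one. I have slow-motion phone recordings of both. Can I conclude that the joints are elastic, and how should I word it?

You cannot conclude that yet. You have shown that the trunk is unnecessary, but the leg may have its own pressure source. If the basal segment, or coxa, narrows sharply, hemolymph can stay inside without a clot or clamp. Your bend squeezes it, and it pushes the joints open when you let go.

Use animals freshly killed with ethyl acetate vapor, which leaves muscles limp. Avoid ethanol fixation, which shortens them. Keep everything in buffered saline, look at how narrow the coxal opening is, and record similar bends throughout.

1. Test a leg on the body, both undisturbed and while you press on the trunk.
2. Take it off with the coxa undamaged and bend it several times. Note the order, as a steadily slower return may mean fluid is escaping.
3. Cut away the coxa and try again. This is the key addition to your experiment. If a nearly instant rebound suddenly takes seconds, suspect pressure inside the leg.
4. Cut through the middle of the segments on both sides of one joint, keeping the ends open. A quick rebound here is real support for elasticity.
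5. If it does rebound, slice the ventral membrane without touching the dorsal hinge. Losing the rebound suggests that the membrane is the spring.

For now, write "passive extension independent of trunk pressure," and offer local pressure as the likely cause. If step 3 slows the leg sharply and the joint in step 4 stays bent, say that extension is probably powered mainly by hemolymph pressurized within the leg as it flexes.

Don't convert the slowdown into a percentage of force, because timing cannot tell you that. The evidence behind this explanation is also slim, and cuts injure tissue. You could verify it by measuring joint torque at several angles while controlling internal pressure. A walking animal may also use trunk pressure or push its leg tips against the ground.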